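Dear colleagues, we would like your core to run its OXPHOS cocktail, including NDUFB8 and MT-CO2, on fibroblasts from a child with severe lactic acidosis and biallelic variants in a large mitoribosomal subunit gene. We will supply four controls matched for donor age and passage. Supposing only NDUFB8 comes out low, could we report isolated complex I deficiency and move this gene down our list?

Culture age would be the usual concern, but your passage matching covers it. What troubles me is clearing an entire enzyme because one of its ingredients is there. An early requirement can be met while a later one fails. In Leishmania parasites, for instance, a restored gene can yield RNA inside the sand fly yet no detectable protein, for unknown reasons.

Your MT-CO2 band, like that RNA, stops short of the outcome you care about. Despite being mtDNA-encoded, it can remain normal in mitoribosomal fibroblasts that are deficient in complex IV, even when the disease is severe. The evidence comes from very few patients, but you would risk missing a combined deficiency and discarding the causal gene.

That result would leave complex IV undetermined and should not lower the gene's rank. Please send extra pellets for respiratory chain enzyme assays, and add a separate blot for nuclear-encoded COX4. Activity below our reference range would establish complex IV deficiency, however strong the MT-CO2 band.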